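**Nanomolar veratridine is enough to disturb calcium cycling in intact, paced mouse heart cells**

When a sodium channel activator is used to stress intact, beating cells, a very small dose can be enough. In ventricular myocytes isolated from healthy adult mice and paced at 1 Hz, 20 nmol/L veratridine triggers extra calcium transients between stimuli within minutes. Sodium channel blockers reduce these unpaced events, so the dose gives a workable model for testing drug rescue. Higher doses appear to cause irreversible calcium overload and hypercontracture (extreme, lasting shortening), although the dose at which this begins isn't established. Borrowing a micromolar dose from voltage-clamp work, on the assumption that nanomolar doses do nothing, therefore risks damaging cells beyond rescue.

The dose that disturbs a cell need not match the dose that modifies half of its channels. Veratridine impairs sodium channel inactivation, and the resulting late sodium current shifts sodium/calcium exchange toward calcium loading. Whole-cell voltage clamp controls voltage and exchanges the cytoplasm with pipette solution, whereas an intact cell is free to stay depolarized longer and accumulate sodium with each beat. Such amplification of a small current is a possible reason for the sensitivity. Alternatively, isolation, dye loading or illumination may leave cells already close to spontaneous calcium release. Either way, it makes sense to judge the dose by the response of your own cells.

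A workable approach is to select cells with regular transients and no unpaced events, then record each at baseline, in 20 nmol/L veratridine, and in veratridine plus the test drug. Superfuse each treatment for more than two minutes, image calcium at 20 Hz, and count peaks that do not coincide with a stimulus during the final 50 seconds. Then remove the test drug, keeping veratridine present, to see whether the events return.

If you had planned a higher dose, compare it with 20 nmol/L and vehicle in a few separate cells from the same isolations for the full protocol duration. Count unpaced events and hypercontracted cells to see which dose sustains events above vehicle while cells survive.

This sensitivity is known for cells from healthy adult male mice exposed for minutes. It isn't established for other species, diseased or unpaced cells, or across pacing rates, temperatures and bath calcium levels. Channel-level potency remains a sensible guide when the readout is the current itself under voltage clamp. For intact, paced mouse myocytes, take 20 nmol/L as a starting point to adjust, and expect extra calcium transients within minutes.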